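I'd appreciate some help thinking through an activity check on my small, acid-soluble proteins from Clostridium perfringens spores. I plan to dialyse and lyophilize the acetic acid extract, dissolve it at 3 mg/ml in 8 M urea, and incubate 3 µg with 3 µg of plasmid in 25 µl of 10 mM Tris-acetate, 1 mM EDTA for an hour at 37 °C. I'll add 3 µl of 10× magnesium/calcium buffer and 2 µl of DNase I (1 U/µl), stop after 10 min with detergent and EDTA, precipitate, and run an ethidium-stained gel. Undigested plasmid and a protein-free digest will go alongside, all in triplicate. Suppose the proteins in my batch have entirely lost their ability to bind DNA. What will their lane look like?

These proteins protect DNA by coating the helix and shifting it into a conformation that DNase I cuts poorly. Without binding, the plasmid stays exposed, so apparent protection would require something else in the sample to inhibit the nuclease.

The obvious candidate is the urea, since it comes in with the protein. However, 3 µg at 3 mg/ml is only 1 µl of stock, giving 0.32 M urea during binding and about 0.27 M in the 30 µl digest. That is far below the several-molar concentrations used to unfold proteins, and DNase I should remain active. Dialysis and lyophilization remove the acetic acid, and the roughly 0.8 mM EDTA is exceeded by the magnesium in a standard DNase buffer and is shared by the protein-free digest.

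Two units of enzyme for ten minutes should cut 3 µg of unprotected plasmid into small pieces, many of which will precipitate and stain poorly. The undigested control will keep its usual supercoiled and nicked bands.

Your protein lane should therefore look like the protein-free digest in all three replicates, with no intact plasmid or larger protected fragments, and either nothing visible or a faint smear near the bottom of the gel.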